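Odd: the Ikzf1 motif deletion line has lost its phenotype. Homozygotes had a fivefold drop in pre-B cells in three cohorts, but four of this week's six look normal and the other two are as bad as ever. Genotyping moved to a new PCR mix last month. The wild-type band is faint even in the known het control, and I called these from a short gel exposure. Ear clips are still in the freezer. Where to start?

Start by regenotyping all six from the ear clips. The four normal mice are probably hets whose weak wild-type band was missed, which fits the other two being fully affected.

- Use fresh DNA and the old mix if available, with known wild-type, het, homozygous and no-template controls. Take a longer exposure, and only call genotypes if the het clearly shows both bands.
- If that band stays weak, run a separate wild-type reaction with one primer inside the deletion, or Sanger sequence the product. An annealing gradient should help tune the new mix.
- If the four really are homozygous, check sample identities, parents, ages and flow gating before considering a background modifier.

Recheck every mouse typed since the switch, especially new breeders.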